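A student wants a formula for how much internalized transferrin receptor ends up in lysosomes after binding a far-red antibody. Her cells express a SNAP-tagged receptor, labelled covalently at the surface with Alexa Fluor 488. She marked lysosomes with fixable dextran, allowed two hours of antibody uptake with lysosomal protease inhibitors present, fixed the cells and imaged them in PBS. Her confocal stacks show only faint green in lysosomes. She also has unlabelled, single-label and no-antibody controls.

A quick count of overlapping spots would misstate the receptor's share, because it gives a faint lysosome the same weight as a bright endosome. The calculation needs summed intensities.

In each voxel, the green reading is G = B + qn, where B is background, n is the number of labels and q is the signal per label. Intensity ratios equal label ratios provided that q is about the same everywhere.

That condition can fail for EGFP, which acid dims and which may stay hidden in fixed lysosomes until they are permeabilized at neutral pH. Here the green label is Alexa Fluor 488, whose brightness is essentially constant from about pH 4 to 10. Lysosomal acidity therefore leaves q alone, and the ordinary calculation applies to the stacks as they are.

1. Confirm that the stacks share acquisition settings and contain no saturated voxels. Use the single-label controls to correct any bleed-through.
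2. Estimate B from unlabelled cells, including their lysosomal autofluorescence, and subtract it.
3. Draw a lysosome mask from the dextran channel and an interior mask covering the whole cell except its plasma membrane.
4. Sum the corrected green within each mask. The lysosomal sum is L = q × (lysosomal labels), and the interior sum is T = q × (internal labels).
5. Divide L by T. The factor q cancels, leaving the fraction of internal receptor label that lies in lysosomes.
6. Calculate L/T for each cell, average within each independent experiment, and compare with the no-antibody control.

The protease inhibitors limit loss of label through digestion, so a small L/T can be taken at face value. It means that little of the internal labelled receptor is in lysosomes at two hours under these conditions. Any excess over the no-antibody value estimates the shift caused by the antibody.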